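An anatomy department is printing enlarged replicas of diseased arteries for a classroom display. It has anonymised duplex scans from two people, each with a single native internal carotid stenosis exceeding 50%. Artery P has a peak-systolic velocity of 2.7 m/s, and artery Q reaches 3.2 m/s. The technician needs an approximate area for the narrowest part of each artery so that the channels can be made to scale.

Question 1. Should Q automatically get the smaller channel?

No. Among stenoses about 7 mm or longer, velocity tends to rise with length as well as tightness, despite what resistance arguments predict. The technician needs each narrowing's complete length, taken in diastole from the view that displays it longest.

Question 2. P extends for 8 mm and Q for 25 mm. What are their areas?

Use area = 0.31 × length/(peak-systolic velocity − 2.02). P gives 2.48/0.68, or about 3.6 mm², while Q gives 7.75/1.18, or about 6.6 mm². The slower artery gets the narrower channel. Repeat with 0.12 × length/(end-diastolic velocity − 0.63) to look for disagreement. Neither formula works when its denominator approaches zero or turns negative.

Question 3. What needs checking before printing?

These are coarse estimates, and reports of the length effect conflict, so compare them with intravascular ultrasound or angiographic densitometry if available. Have a second person repeat the lengths, since duplex measurement is unvalidated here, and confirm that neither area exceeds the normal downstream lumen.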